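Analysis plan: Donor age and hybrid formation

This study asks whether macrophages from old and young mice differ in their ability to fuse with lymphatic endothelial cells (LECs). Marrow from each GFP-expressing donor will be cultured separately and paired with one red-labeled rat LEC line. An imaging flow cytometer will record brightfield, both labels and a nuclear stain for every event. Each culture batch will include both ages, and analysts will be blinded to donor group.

The primary comparison will use co-cultures held without serum for five days. Ordinary growth medium keeps fusion close to background, which could conceal a real age difference. With serum withdrawn, differentiated marrow cells should make roughly a tenth of LEC-labeled cells double-positive.

Samples will qualify for analysis only if prepared as follows.

1. Marrow will receive three days of CSF-1 and three further days of CSF-1 with IL-10, each at 10 ng/mL, since undifferentiated cells fuse poorly.
2. Macrophages and LECs will attach overnight at 1:1 in DMEM with 10% FBS, at a density that ensures contact.
3. On day zero, three washes with calcium- and magnesium-free DPBS will precede transfer to low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA. Serum and endothelial growth factors will be omitted.
4. Parallel wells will be collected daily through day five. Acidification will trigger an equal partial replacement with the same medium across all serum-free wells.

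The endpoint is 100 × double-positive cells / all LEC-labeled cells, within the live singlet gate. Day-five wells will be averaged per mouse, and ages compared with adjustment for batch.

Every donor will also supply a negative control maintained in 10% FBS and a background sample of monocultures pooled at harvest. Starved monocultures will be monitored for death, because uptake of dying LECs inflates the endpoint. We will therefore repeat the comparison using only events whose images show both labels throughout the cytoplasm and at least two intact nuclei. A difference that disappears under this rule will not be attributed to fusion.

Evidence for these conditions covers only mouse myeloid cells and one rat LEC line. Before committing aged animals, we will confirm that serum-free wells clearly exceed the FBS control in our hands. Conclusions will concern the capacity to fuse under stress, without inference about frequency in living mice.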